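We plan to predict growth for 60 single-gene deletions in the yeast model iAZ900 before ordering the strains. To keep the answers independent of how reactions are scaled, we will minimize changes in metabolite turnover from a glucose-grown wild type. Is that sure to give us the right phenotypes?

It guarantees an optimum independent of scaling, but it does not establish accuracy. Multiplying a reaction's coefficients by θ divides its flux by θ. That reweights a flux sum, whereas turnover multiplies coefficient by flux, so θ cancels.

We will split reversible reactions into nonnegative directions and calculate each intracellular metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, where S is the stoichiometric matrix. For mutant fluxes v and reference w, we will minimize Σₘ|tₘ(v) − tₘ(w)| under steady state, bounds and the deletion.

We will inspect solutions for simultaneous forward and backward flux, which can fake turnover, and repeat with equally plausible references. To test the code, we will multiply a few reactions by different factors and divide their bounds and reference fluxes accordingly. The optimal distance must stay the same.

This is only the first step of Minimization of Metabolites Balance, and even the complete method misses most known genetic interactions in this model. We will therefore use the predictions to prioritize strains and assign phenotypes from measured growth.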